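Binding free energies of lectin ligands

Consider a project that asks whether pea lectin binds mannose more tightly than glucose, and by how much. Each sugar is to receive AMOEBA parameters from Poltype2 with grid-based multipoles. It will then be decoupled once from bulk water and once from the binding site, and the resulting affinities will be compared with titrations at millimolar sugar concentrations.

The standard practice is to use the generated ligand files unchanged and trust errors to cancel between the two legs. However, a hydroxyl has different partners in water and in a protein, so cancellation is not assured. Poltype2 scales hydroxyl oxygen quadrupoles by 0.7 by default, and for glucose prepared this way the hydration free energy is about 4–5 kcal/mol less negative than the usual −25.5 kcal/mol reference. Just 1.4 kcal/mol left uncancelled changes a binding constant tenfold at room temperature.

For dilute aqueous glucose, full gas-phase quadrupoles remove most of the discrepancy. Whether they improve mannose, or either sugar in a binding site, has to be tested as follows.

1. Identify the factor in each ligand file. Where it is 0.7, create a second file with all hydroxyl oxygen quadrupole components divided by 0.7. Leave charges, dipoles, polarizabilities and van der Waals terms alone.
2. Compute β-glucose hydration with each. A shift from around −20.5 to around −26 kcal/mol favours full values. The default is preferable if it is already close to −25, or if full values are several kcal/mol too negative. This verdict rests on the reference, and a separately derived figure of about −18 would reverse it.
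3. Run complete binding cycles for both sugars at both settings, always using the same ligand parameters in the two legs. Calculate ΔG(bind) = ΔG(decouple from water) − ΔG(decouple from site), then apply restraint and standard-state corrections.
4. Compare the settings against independent evidence, such as known affinities of related sugars calculated in the same way. Keep the titrations you intend to predict out of this selection.

Full quadrupoles make concentrated glucose diffuse less realistically, and work above 0.5 mol/kg needs a comparison with measured diffusion. Millimolar titrations lie well below that range. For the lectin project, start glucose at full values, carry both settings through the cycles, and rank the sugars with the one the independent evidence supports.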